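**Interpreting totals.** A measurement that collects contributions from several sources exaggerates whichever one it is named after. Controls may miss this if they lack the extra source.

Chemists estimate polymer on carbon nanotubes from the weight lost on heating in oxygen. Polyamine-coated tubes probably burn along with their coating, although bare tubes withstand the same heat. The polymer figure stays too high even after a bare-tube correction.

Ecologists add up fungal reads classed as plant pathogens to assess threats to potted grass. One fungus, probably a parasite of overlooked moss, can drive the sum. Unplanted pots don't expose this, so the sum must be split by taxon.

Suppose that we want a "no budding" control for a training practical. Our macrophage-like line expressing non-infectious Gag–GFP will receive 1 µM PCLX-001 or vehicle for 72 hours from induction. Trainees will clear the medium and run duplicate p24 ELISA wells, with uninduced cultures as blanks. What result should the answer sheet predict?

Here too, one reading covers two sources, and the blank contains neither. Particle Gag stands where the polymer and grass pathogens stood, with free Gag as the burning tubes or moss fungus. Trainees could conclude that the drug stimulates budding.

The size and direction are particular to this system. Expect total p24 to rise roughly threefold while pelleted Gag becomes undetectable, probably because Gag that cannot assemble leaves in soluble form. Run the practical as follows.

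1. Confirm that viability matches vehicle.
2. Clear medium at 3,000 g for 10 minutes, and assay an aliquot as "total supernatant p24".
3. Pellet the rest through 20% sucrose at about 120,000 g for one hour at 4°C.
4. Blot equal proportions, and score budding from pelleted Gag relative to vehicle.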